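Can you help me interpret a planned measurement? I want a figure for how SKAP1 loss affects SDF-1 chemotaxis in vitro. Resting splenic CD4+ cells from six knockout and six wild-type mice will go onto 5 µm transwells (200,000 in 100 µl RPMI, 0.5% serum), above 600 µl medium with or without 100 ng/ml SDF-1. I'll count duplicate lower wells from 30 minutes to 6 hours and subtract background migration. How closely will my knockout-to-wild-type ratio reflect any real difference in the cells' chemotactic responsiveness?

Your ratio should reflect the real difference in chemotaxis well, within mouse-to-mouse variation. With six animals per genotype, a twofold defect should be clear, while a difference of roughly 10–20% may not be resolved.

A single dose could hide a sensitivity shift if it were far above saturation. However, 100 ng/ml SDF-1 is about 12 nM, on the upper rising part to near the peak of the usual response for resting mouse T cells. Cells above the filter also initially see less than that as the gradient forms. A substantial loss of responsiveness should therefore still reduce migration. Your time course adds protection, since slower knockout cells would lag early even if they eventually caught up.

Average the duplicates, subtract each mouse's time-matched background, and express migration as a percentage of input. Compare genotypes with the mouse as the replicate, emphasising the rising phase, probably around one to three hours, before the gradient fades. A ratio near 1 throughout would mean SKAP1 is largely dispensable for SDF-1 chemotaxis under these conditions.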